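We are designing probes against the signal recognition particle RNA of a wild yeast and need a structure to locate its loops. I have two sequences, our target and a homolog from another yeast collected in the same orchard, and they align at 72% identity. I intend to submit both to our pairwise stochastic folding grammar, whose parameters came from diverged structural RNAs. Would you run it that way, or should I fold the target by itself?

Diverged homologs carry structural information in which positions change and which stay fixed. Identical inputs lose that contrast, and a grammar like yours can then overpair them, apparently mistaking conserved loops for stems. At 72% identity, your sequences retain the contrast and sit within the useful range of roughly 55–80%.

Run them together as you intended, take the most probable parse, and read the target's unpaired regions from it. The homolog should help you recover more true pairs and make the predicted pairs more reliable.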